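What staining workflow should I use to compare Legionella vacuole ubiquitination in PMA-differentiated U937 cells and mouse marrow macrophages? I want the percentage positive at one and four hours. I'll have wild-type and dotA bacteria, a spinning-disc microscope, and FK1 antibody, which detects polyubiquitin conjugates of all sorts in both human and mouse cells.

People often worry about species reactivity first, but your antibody recognises both.

More relevant is that your target isn't confined to the place where you want to measure it. A widespread pool sets the level that any local deposit must rise above, and that level can vary with the sample. For you, the pool is cytosolic polyubiquitin. It stains weakly in marrow macrophages, but if it's strong in your U937 cells, coated vacuoles could pass as bare, suggesting that human cells recruit less or later.

Whether U937 cells do this is disputed between labs, so check before adding work. Usually both hosts are scorable intact, with around 55–80% of wild-type vacuoles positive.

Begin with ordinary fixation and permeabilisation, using both strains in each host at both times. Hold the imaging settings constant and avoid saturation. Clear separation of wild type from dotA means you can score intact cells, taking at least 100 vacuoles per replicate. If cytosolic glare hides wild type, switch both hosts to gentle, cold, detergent-free breakage in isotonic buffer with protease inhibitors and N-ethylmaleimide. Remove nuclei at low speed, spin the supernatant onto coated coverslips, then fix and stain.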